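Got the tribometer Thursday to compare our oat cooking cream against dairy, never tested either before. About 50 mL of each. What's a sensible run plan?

I would run three fresh loadings of each cream, alternating between them, and compare friction across a speed sweep. Assuming a rheometer cell with a glass ball on PDMS pins, start at 1 N and 37 °C for a mouthfeel comparison, or use the lab's established conditions if there are any.

Check the cell volume beforehand. Small cups take a few millilitres, so 50 mL is plenty, but a ball-on-disc bath can take most of it and would need a volume-reducing insert. Allow about 30 to 40 minutes per loading, including cleaning.

- Start with sunflower oil as a reference, then clean thoroughly and repeat it at the end to check for drift.
- Use one practice loading of each cream to check the speed range and signal.
- Invert each cream gently, load the same volume, cover it and equilibrate for five to ten minutes without sliding. Keep the remainder chilled.
- Sweep logarithmically from about 0.1 to 500 mm/s, three times per loading. Keep the sweeps separate, because sliding may merge fat droplets into a film that lowers friction, possibly more in one cream than the other.
- Run in the order oat, dairy, dairy, oat, oat, dairy, so that drift affects both similarly.
- Between loadings, wash with mild detergent, rinse well with water, wipe briefly with ethanol and dry. Change the pins if they look worn or the oil reference drifts.

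Base the comparison on first sweeps, which are closest to the intact creams, plotting the mean and spread across loadings, and pull out values at about 1, 10 and 100 mm/s. Trust differences that clearly exceed the scatter between loadings. Pourable creams may change little, so use sweeps two and three to see how stable each is. If the first sweeps are erratic, add loadings, and use the second for both creams only if there is no consistent fall between sweeps.

Save about 10 mL of each for viscosity at the same temperature, since a thicker cream can show lower friction simply by forming a film sooner. Note the fat contents too. If time runs short, cut later sweeps before loadings. If your real interest is performance in a sauce, heat and cool a portion of each identically and test that as a second comparison.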